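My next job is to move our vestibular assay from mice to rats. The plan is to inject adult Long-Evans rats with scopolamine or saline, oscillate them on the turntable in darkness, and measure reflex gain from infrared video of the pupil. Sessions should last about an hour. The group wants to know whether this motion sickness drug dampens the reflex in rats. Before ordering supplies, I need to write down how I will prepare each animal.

Most people would start with pilocarpine drops and expect them to hold the pupil down. In mice given systemic scopolamine, they apparently do not, although that is word of mouth. Receptor blockade could be the reason, since scopolamine occupies the receptors pilocarpine needs, but the customary dose or timing might just be inadequate. I cannot count on waiting it out either. In mice, 0.3 μg/g dilates the pupil within minutes and for at least an hour and a half.

My best candidate is pilocarpine plus brimonidine 0.2%/timolol 0.5%. That allows dark tracking in adult mice at 0.3 μg/g scopolamine. Whether it carries over to rats is an open question, so I have to find out before the main experiment.

First, I will give a few rats our intended scopolamine dose, the usual pilocarpine, and the smallest volume of brimonidine/timolol that covers the eye. I will log pupil diameter and lost frames for the full hour in darkness. I will also watch alertness and body temperature, because eye drops can reach the circulation.

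Second, on another day, the same rats will get scopolamine with only pilocarpine. That tells me whether the addition is needed.

Third, I will measure gain in a few saline rats under each eye treatment, since I do not know whether the drops change it. These sessions go on separate days in balanced order. In mice, simply retesting within a session takes about a tenth off the gain.

Whatever I choose, both groups get it. Otherwise I could not separate the injection's effect from that of the drops.

If pilocarpine alone tracks well throughout, I will keep it for everyone. If the combination fails to hold the pupil, or lowers control gain, alertness or temperature, I will adjust the dose and pilot again. Otherwise, every rat gets the combination.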